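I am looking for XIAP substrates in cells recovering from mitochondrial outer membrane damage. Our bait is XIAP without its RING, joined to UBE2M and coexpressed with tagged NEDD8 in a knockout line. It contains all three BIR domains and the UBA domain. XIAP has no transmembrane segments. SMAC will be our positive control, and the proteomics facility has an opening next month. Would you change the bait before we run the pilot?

I would leave it alone. Cutting a ligase down to several small cytosolic pieces becomes important when RING removal leaves a multipass anchor in the bait, because those fusions may show good expression with hardly any labeling. XIAP has no such anchor, and trimming away BIR domains would sacrifice substrate contacts. The conventional RING deletion is the right starting point. Run your ordinary pilot with an unfused XIAP control, and take the facility slot once you see increased overall conjugates and tagged SMAC.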